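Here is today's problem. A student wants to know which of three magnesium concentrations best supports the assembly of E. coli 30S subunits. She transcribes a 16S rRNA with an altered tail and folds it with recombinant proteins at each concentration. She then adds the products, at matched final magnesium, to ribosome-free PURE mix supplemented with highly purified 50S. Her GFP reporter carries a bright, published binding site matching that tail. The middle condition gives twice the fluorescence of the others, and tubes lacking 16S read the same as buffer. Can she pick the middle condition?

Fluorescence adds up the work of every small subunit that can start on the reporter. That matters when native 30S shares the tube with new subunits, because it may read even a supposedly orthogonal Shine–Dalgarno site. Labs disagree on how much, from nothing detectable to about a tenth of normal expression, so in such a mixture you would check for yourself. You would divide native output from your reporter by native output from a normal one. If it leaked, you might complement both the standard strong site and the anti-Shine–Dalgarno, asking only that native ribosomes ignore the reporter.

But look at what she pipetted. Her mix came without ribosomes, and she added only large subunits. Every 30S in the tube is one she built, and her blank confirms that no meaningful activity came along with the 50S.

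So she subtracts the blank, compares her replicates, and takes the middle condition if the difference holds. Her bright published pair suits this job, and she has no reason to redesign it.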